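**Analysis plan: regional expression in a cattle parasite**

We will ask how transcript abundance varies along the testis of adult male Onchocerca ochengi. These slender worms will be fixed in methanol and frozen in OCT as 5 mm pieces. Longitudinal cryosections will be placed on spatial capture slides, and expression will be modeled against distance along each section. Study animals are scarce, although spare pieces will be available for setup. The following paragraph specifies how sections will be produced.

Original blocks can yield few complete sections, so our starting method is to re-embed each piece onto flattened OCT on the chuck. In methanol-fixed posterior pieces of female Brugia malayi, this leaves RNA integrity about the same and, by uncounted bench experience, makes intact sections easier to cut. The benefit here is unknown. One operator will therefore alternate both methods on a few matched spares, count intact full-length sections and compare RNA integrity numbers in duplicate, pooling 2-3 pieces per extraction. We will re-embed the study pieces unless this gains nothing or harms RNA, in which case we will cut the original blocks.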